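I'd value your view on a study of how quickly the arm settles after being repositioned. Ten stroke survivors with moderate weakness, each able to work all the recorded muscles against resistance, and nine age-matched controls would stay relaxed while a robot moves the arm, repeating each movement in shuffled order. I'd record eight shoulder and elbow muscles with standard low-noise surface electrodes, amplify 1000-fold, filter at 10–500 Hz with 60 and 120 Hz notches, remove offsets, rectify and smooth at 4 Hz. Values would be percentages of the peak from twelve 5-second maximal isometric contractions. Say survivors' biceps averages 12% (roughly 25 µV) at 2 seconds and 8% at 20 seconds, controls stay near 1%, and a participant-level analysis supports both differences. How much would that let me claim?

My first thought is the denominator, because weaker people have smaller maxima, which inflates their percentages. Could that turn ordinary background noise into apparent activity? If 12% is 25 µV, the survivors' maximum is about 210 µV, and their 20-second value is about 17 µV. Good surface electrodes have a noise floor of roughly a few microvolts, so both readings are well clear of it. If controls' maxima are roughly 500–1,000 µV, their 1% is 5–10 µV, which is still lower. Weakness probably enlarges the ratio between groups, but it is unlikely to create the difference, and it cannot explain a decline within the same person. Smoothing at 4 Hz blurs only fractions of a second.

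So you could claim that these survivors have elevated involuntary biceps activity after repositioning, which falls by about a third between 2 and 20 seconds and is still present then, while controls stay essentially quiet. Report microvolts alongside percentages, and describe the activity as lasting at least 20 seconds.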